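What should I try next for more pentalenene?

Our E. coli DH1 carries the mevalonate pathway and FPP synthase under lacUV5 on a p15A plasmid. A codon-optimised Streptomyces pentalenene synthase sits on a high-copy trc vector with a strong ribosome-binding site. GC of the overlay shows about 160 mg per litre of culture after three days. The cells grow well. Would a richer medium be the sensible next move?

Best answer: Move the synthase to a T7 promoter first. Even with good codons and a strong ribosome-binding site, trc can leave too little enzyme for the FPP your pathway supplies. Surplus FPP also inhibits mevalonate kinase, and richer broth is unlikely to clear that blockage.

Clone the synthase alone under T7 on a ColE1-type vector and leave your p15A plasmid as it is. Use DH1(DE3), because plain DH1 lacks T7 RNA polymerase. Put the trc version into that same host as your control. Try several IPTG doses, bearing in mind that each induces both plasmids.

Sample at 24, 48 and 72 hours. Titre is overlay concentration times overlay volume divided by aqueous volume, corrected for evaporation. If you can, assay soluble synthase and FPP too. More enzyme and product with less FPP indicates that the last step was limiting.

Roughly triple the titre is a reasonable hope here, although the evidence covers few enzymes and some gain little. Tune the medium once your own control has settled the question.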